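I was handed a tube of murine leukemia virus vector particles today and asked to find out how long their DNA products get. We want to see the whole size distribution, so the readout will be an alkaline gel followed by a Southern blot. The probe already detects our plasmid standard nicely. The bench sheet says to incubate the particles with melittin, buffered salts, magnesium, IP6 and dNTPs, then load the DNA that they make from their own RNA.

A blot changes the detection, but the DNA still has to be made inside permeabilized cores. That needs millimolar ribonucleotides, and the sheet lists none. Products of even 1.5 kb would be scarce, and I might blame the transfer or call the particles defective.

I'll add neutralized ATP to 6.7 mM. CTP at that concentration would also do. I can't substitute GTP, UTP or more IP6, since they keep cores together without bringing back full synthesis.

My remaining final concentrations are 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6, 6.25 µg/mL melittin, and dATP, dCTP, dGTP and dTTP at 52, 60, 46 and 80 µM. I'll treat the particles with DNase, inactivate it, incubate for 10 hours at 37 °C and purify the DNA, scaling up the volume for blotting.

The evidence comes from a single buffer system, so I want adjacent lanes with and without ATP. Lanes missing IP6, melittin or dNTPs, and one with AZT triphosphate, should also be faint.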